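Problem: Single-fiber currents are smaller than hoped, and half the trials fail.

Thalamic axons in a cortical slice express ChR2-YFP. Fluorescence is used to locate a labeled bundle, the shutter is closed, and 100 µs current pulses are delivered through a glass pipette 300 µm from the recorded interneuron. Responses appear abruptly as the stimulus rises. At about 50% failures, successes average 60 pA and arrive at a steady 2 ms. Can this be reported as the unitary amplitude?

Diagnosis: Yes, subject to the ordinary checks for minimal stimulation.

Threshold responses can mislead when a brief light pulse acts directly on a ChR2-expressing terminal. Weak photocurrent is thought to depolarize the terminal slowly, producing delayed, scattered, miniature-sized events that understate strength two- to threefold. Findings differ between labs, so anyone stimulating that way should check each terminal's recruitment curve and measure on its plateau.

Here, the stimulus is current from a pipette, and the light served only to find the bundle. An axon that reaches threshold sends a fully formed spike into a resting terminal, which releases normally. No optical calibration is needed.

Action: Continue with the standard analysis.

1. Confirm that small increases in current leave success amplitude unchanged, since a jump suggests another axon.
2. Check that latency, waveform and series resistance remain stable.
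3. Separate successes from failures against baseline noise, and average the successes.

If those checks pass, report 60 pA as the putative single-fiber amplitude, with the failure rate alongside it.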